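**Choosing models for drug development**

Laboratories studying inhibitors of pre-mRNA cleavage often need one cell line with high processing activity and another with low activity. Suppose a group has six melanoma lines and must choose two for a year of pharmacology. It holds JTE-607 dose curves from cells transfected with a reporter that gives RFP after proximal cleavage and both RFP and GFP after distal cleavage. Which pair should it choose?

The ranking should come from reporters integrated into the genome. A transient reporter can respond convincingly to inhibitor in every line while compressing the differences among them, both at baseline and across doses. Its curves demonstrate inhibition, but may fail to identify the extremes.

Use piggyBac to establish three independent pools per line with a doxycycline-inducible reporter, and three with a control that has no proximal site. Allow about two weeks of selection for unintegrated DNA to disappear. Induce all lines in parallel, with vehicle or 0.1 to 10 µM JTE-607, and measure RFP-positive cells at about 48 hours. For each pool, calculate:

Score = median log2(RFP/GFP) − the same line's control value.

A line with greater processing activity should have a higher untreated score and a steeper decline with dose. Choose a pair whose separation clearly exceeds the variation among pools.

The evidence for this approach is too sparse to supply a factor for correcting transient curves. Verify the chosen pair against endogenous isoform ratios before committing to it.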